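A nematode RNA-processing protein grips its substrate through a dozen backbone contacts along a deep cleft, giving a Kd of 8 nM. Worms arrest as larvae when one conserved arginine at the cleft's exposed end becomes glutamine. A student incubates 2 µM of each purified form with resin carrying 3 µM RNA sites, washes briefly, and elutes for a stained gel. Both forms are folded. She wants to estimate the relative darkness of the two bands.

Most people would first scale the band with affinity, making tenfold weaker binding tenfold fainter. Following the protein through the experiment shows why that fails.

During incubation, total protein P and sites R form complex C, so Kd = (P − C)(R − C)/C. Setting S = P + R + Kd gives C² − SC + PR = 0. Hence the bound fraction is

f = [S − sqrt(S² − 4PR)] / (2P).

Here f is 99% at 8 nM and 93% at 80 nM.

During washing without rebinding, dC/dt = −koff × C, where koff is the dissociation rate. The band therefore scales as f × exp(−koff × t) after time t.

The remaining contacts probably keep Kd far below the reagent concentrations and release slow. Predict a similar or slightly lighter band, despite the larval arrest, which might reflect a lost protein interaction. Removing buried, base-specific or multiple contacts could overturn this prediction.

Experimental backing is slight and reports disagree, so verify both affinities by titrating protein against trace RNA in a gel shift.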